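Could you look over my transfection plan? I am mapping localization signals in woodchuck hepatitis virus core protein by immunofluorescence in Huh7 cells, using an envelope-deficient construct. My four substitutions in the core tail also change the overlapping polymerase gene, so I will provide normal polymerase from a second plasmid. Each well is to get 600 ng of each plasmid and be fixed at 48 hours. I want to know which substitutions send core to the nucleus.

Cut the polymerase plasmid to less than one-fifth of the core plasmid's mass. Within your 1,200 ng total, that means under 200 ng, so try 150 ng with 1,050 ng of each core construct.

Equal masses help polymerase reach every cell, but with human hepatitis B core, added polymerase tends to retain the protein in the cytoplasm. If woodchuck core behaves similarly, you could miss a nuclear mutant. The limit rests on experience with one polymerase construct and is not established for your virus, so check it. Keep a nuclear mutant at 1,050 ng and add 0, 40, 75 or 150 ng of polymerase plasmid, topping up with empty vector. Choose a lower dose if nuclear staining declines along the series.

Map wild type over several doses and times too, since it may be nuclear early or when weakly expressed. Match dose, fixation time and antibody across constructs, and compare expression by Western blot. Finally, stain every mutant without added polymerase, and trust shifts that point the same way in both conditions.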